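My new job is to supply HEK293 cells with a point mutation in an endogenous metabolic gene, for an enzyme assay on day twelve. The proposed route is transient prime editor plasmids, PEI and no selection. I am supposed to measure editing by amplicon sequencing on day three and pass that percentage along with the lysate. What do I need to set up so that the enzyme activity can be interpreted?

I need DNA from the same harvest as the lysate. With fluorescent reporters in unselected HEK293 cells, prime editing percentages drop considerably after day three, and PEI makes the drop especially large. The likely cause is that heavily transfected cells die or lag while the others keep dividing. How large the drop is at an endogenous gene isn't established, but I have no business assuming my percentage will hold. If it slips, I would be attributing the activity to more mutant alleles than the sample contains.

I'll swap PEI for Lipofectamine LTX, since it improves editing and limits the loss in HEK293 cells. It doesn't remove the loss, so I'll sequence replicate cultures on both day three and day twelve. A fall bigger than their scatter tells me the early figure was too optimistic.

I also mustn't read such a fall as the mutation hurting growth, because even a harmless reporter correction loses ground this way. On day twelve I'll split each pellet between sequencing and lysis, and send the matching percentage with each tube.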